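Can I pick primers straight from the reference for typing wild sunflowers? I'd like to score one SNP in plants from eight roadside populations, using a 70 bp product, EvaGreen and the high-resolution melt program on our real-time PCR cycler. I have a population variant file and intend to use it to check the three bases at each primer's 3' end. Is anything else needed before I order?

Check every position of both primers against that file, and move any primer that covers a variant. Plants heterozygous at both the target and a primer site can give misshapen, ambiguous curves, even when the variant sits at the 5' end.

That is known from pummelo with LCGreen Plus on a LightScanner. Its extent with your setup is unsettled, so look for it in about two dozen varied plants. Rerun odd samples alongside a typical heterozygote and both homozygotes. If heterozygotes still come in more than one shape, switch assays.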